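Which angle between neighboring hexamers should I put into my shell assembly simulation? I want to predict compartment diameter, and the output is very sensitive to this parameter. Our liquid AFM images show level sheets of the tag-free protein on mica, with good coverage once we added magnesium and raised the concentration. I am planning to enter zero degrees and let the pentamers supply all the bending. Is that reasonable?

Those images cannot justify zero. Untagged sheets driven onto mica with magnesium and extra protein can be flattened by adhesion, and your predicted diameter would inherit that error.

Repeat the imaging with a short histidine tag and flexible linker left on, at pH 6.5 without magnesium. The charged tag should anchor patches while letting them bend. Profile isolated ones, estimate slope as arctan(rim rise / horizontal distance), and find which hexamer angles reproduce those profiles. They may still be flat. Either way, simulate a range of angles, because shape on mica does not establish shape in cells.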